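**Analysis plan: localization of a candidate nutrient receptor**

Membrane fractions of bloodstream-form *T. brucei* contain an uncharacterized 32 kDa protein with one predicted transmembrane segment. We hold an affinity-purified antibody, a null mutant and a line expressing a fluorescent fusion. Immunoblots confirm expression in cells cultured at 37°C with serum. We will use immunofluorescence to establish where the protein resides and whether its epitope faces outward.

**Primary preparation.** Cells will be chilled and washed before they contact fixative, and then fixed at 0°C. Fixation at growth temperature can erase staining of proteins under the variant surface glycoprotein (VSG) coat, probably by cross-linking it into a layer that persists after detergent extraction. An external receptor could then be scored as undetectable.

**Procedure.**

1. We will precool the centrifuge to 4°C and place 6% paraformaldehyde and buffer on ice. The buffer is PBS, pH 7.5, with 40 mM sucrose and 10 mM glucose, the latter to guard against coat shedding.
2. Cultures will immediately receive five volumes of buffer, and will be pelleted and washed once more in the cold to remove serum.
3. Gently resuspended cells will receive an equal volume of fixative, giving 3%, for 10 minutes at 0°C.
4. After two cold washes, cells will settle on poly-lysine.
5. Blocking (one hour, 5% BSA, 0.1 M methylamine) and staining will proceed at room temperature.

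**Interpretation.** A parallel sample will be fixed at 37°C. Both will be stained with and without 0.1% Triton X-100 and imaged at identical settings.

| Staining | Provisional reading | Control |
|---|---|---|
| In all four conditions | Exposed surface | VSG |
| Only with Triton | Internal | Tubulin |
| Only after cold fixation, without needing Triton | External, shielded by coat | ISG-70 |

VSG and permeabilized tubulin stain at either temperature, so only ISG-70 will count as evidence of access beneath the coat.

**Verification and limits.** The null mutant will test specificity, and the fusion will show whether chilling moves the protein. Any claim of surface exposure will require non-penetrating labelling. Support for the temperature effect is narrow and qualitative, so we will not assume it holds for this target. Nor will we take staining of fixed cells to mean that antibodies reach the epitope on living ones.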